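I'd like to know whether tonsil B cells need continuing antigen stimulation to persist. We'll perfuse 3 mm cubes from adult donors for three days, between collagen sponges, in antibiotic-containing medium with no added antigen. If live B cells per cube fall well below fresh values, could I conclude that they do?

You would be inferring a biological need from disappearance, in a system with an open exit. Moving fluid can remove poorly attached cells whatever their needs. In sponges, tonsil loses lymphocytes to the medium, probably because little anchors them, and viability declines. You could get your predicted fall from the mount alone and wrongly credit antigen withdrawal.

Use agarose, which improves both retention and survival. Embed four cubes in 300 µL of 0.5% agarose at 40 °C, omit the sponges, and keep perfusing. This doesn't seal the tissue off: even circulating CAR T cells enter sparsely and deplete B cells within two days. Tonsil still declines somewhat when embedded, so compare matched agarose cultures with and without antigen, normalize to the donor's fresh tissue, and count the cells in the medium as well.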